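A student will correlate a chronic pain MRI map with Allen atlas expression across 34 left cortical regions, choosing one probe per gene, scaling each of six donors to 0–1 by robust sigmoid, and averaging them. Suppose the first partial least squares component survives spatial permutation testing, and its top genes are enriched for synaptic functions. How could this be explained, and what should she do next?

The detail to notice is that each donor is scaled before averaging. With only six brains, one might worry that an unusual donor could dominate, but the robust sigmoid limits outliers and puts everyone on the same 0–1 range. Where all six contribute, one donor can move a regional mean by at most about a sixth of that range. The left hemisphere is also the one sampled in all six, and broad cortical expression gradients are largely shared between people. A single donor is therefore an unlikely source of the component.

The result means that the pain map aligns with a pattern of normal gene expression more closely than spatially comparable random maps do. Regions rich in certain synaptic genes may be more susceptible to pain-related change. Alternatively, both maps may follow a general feature of cortical organisation, such as the sensory-to-association axis, along which cell composition and synaptic expression vary. The atlas donors were not a pain cohort, so this does not show altered expression in patients.

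Next she should bootstrap the gene weights and check their signs, to establish whether synaptic genes are high or low in the affected regions. She should test the enrichment against results from spun maps, since co-expressed genes are not independent, and compare the component with the dominant expression gradient. Cell-type enrichment and replication in an independent pain cohort would then sharpen the interpretation.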